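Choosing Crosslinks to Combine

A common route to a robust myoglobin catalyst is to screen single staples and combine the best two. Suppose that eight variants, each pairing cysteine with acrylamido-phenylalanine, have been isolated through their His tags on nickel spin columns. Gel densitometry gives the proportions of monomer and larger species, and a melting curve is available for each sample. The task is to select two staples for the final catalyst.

These data cannot yet support a ranking. His tagging with nickel purification can produce variable amounts of oligomer even at good sites, so the best pair might be discarded.

First remake the candidates with a TAA stop ahead of the tag. Bind each to SP Sepharose in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and elute with a gradient to 500 mM NaCl. Pool fractions free of truncated chains, concentrate, and hold overnight near pH 8.5 to encourage closure. Return the samples to pH 7.0 and repeat the densitometry.

Acrylamide stapling leaves the mass unchanged, so treat with iodoacetamide and look for the 57 Da gain that marks unreacted cysteine. Remove residual dimer by gel filtration, then select two staples that close well, raise the melting temperature, and preserve heme binding and activity. Test the combination in the same way.

The purification effect is unexplained and rests on limited observations in myoglobin. Keeping the original samples as gel controls reveals whether it distorted this ranking.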